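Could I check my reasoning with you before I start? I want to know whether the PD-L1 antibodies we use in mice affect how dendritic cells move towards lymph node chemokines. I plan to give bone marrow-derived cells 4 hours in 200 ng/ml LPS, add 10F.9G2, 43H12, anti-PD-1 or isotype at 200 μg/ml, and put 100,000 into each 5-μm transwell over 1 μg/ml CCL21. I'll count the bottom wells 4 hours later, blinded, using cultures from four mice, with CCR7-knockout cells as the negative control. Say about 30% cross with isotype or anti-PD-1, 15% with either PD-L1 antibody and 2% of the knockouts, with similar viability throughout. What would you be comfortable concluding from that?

I'd be comfortable concluding that both PD-L1 antibodies roughly halve the migration of LPS-matured dendritic cells towards CCL21 in this assay, and that blocking PD-1 doesn't reproduce the effect.

The drop from 30% to 2% in the knockouts tells you that nearly all the crossing depends on CCR7, so 15% is a substantial, partial loss of the response you care about. Similar viability argues against cell death, and with blinded counts I'd trust a twofold difference that holds across all four mice.

I did pause at 200 μg/ml, since that's a lot of antibody. But the isotype and anti-PD-1 wells get the same amount, so protein load can't explain the difference. Assuming your isotypes match the antibodies' subclasses, they also cover ordinary Fc receptor binding.

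The interesting part is 43H12. It blocks PD-L1 binding to CD80 while sparing PD-1 binding, whereas 10F.9G2 blocks both. Equal inhibition by the two, with nothing from anti-PD-1, points to a PD-1-independent role for PD-L1. Its interaction with CD80 on the same cell is a good candidate, although antibody binding could also alter PD-L1's own signalling.

I'd describe the result as reduced CCR7-dependent migration in vitro, leaving open whether the cells sense the gradient less well or simply move less well. Your design answers the question you've set, so go ahead, and analyse it paired by mouse.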